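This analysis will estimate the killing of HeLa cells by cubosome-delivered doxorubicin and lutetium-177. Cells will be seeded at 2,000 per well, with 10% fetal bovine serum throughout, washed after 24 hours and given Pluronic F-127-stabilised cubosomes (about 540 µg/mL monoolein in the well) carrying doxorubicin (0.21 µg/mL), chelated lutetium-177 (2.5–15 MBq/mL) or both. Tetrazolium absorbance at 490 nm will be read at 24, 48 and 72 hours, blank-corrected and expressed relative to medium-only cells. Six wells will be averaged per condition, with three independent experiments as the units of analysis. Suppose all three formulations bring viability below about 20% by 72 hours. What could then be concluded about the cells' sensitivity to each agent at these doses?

Tetrazolium absorbance tells me how much reducing activity remains in a well, whatever caused it to fall. So what would I see if neither payload did anything?

All three formulations contain about 540 µg/mL monoolein, or 1.5 mM. Monoolein cubosomes mix with and disrupt cell membranes, and toxicity commonly begins at roughly tens to a hundred µg/mL. Serum and Pluronic soften that, but I would not expect them to protect 2,000 cells from several times that dose for three days. The carrier alone could readily push the signal below 20%, and medium-only controls cannot reveal this.

The payloads may still be active. Doxorubicin at about 0.4 µM can substantially inhibit HeLa cells, and this much lutetium could slow growth. But with the assay near its floor, I could not distinguish their contributions. A collapse by 24 hours, with no trend across activities, would point further towards the lipid.

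I could conclude only that the complete formulations suppress viability, most likely largely through carrier toxicity. Sensitivity to either agent, and any combination benefit, would remain unknown. I would titrate empty cubosomes, including the chelator, then repeat at a tolerated lipid dose with matched empty-carrier, free-doxorubicin and soluble chelated-lutetium controls.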